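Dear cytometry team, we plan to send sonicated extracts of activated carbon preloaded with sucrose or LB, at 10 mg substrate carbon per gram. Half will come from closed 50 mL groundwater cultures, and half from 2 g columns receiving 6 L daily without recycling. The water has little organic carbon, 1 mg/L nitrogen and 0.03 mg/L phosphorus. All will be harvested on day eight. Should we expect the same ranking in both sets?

Dear colleagues, your sets share a fuel dose but differ greatly in everything supplied alongside it, and a missing accessory nutrient can cap production. Stretched mouse muscle detectably increases protein synthesis in complete medium but not in a glucose and amino acid buffer, possibly for that reason.

Your closed sucrose cultures are similarly underprovided, probably in minerals. Expect LB to win there, perhaps tenfold or more, which could make sucrose look inherently poor.

The columns should reverse that order, because mineral supply accumulates while sucrose stays adsorbed. Each gram will meet 24 L, containing 24 mg nitrogen and 0.72 mg phosphorus, against needs near 1.2 and 0.26 mg. Plan dilutions for a few billion attached cells per dry gram with sucrose, and about a fifth of that with LB. Sonicate identically, keep day eight to catch the transient peak, and choose your filter preload from the column counts alone.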